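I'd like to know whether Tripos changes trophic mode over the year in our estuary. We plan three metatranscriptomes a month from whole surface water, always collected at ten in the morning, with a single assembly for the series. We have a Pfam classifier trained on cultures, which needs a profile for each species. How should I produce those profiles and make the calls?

Daily expression rhythms are the usual concern, but your fixed collection hour keeps the samples reasonably comparable.

Look instead at assigning transcripts to species, which requires picking a reference that then underlies every result. Checks made inside such a choice can't measure its influence, so classifications seem safer than they are. Chemists meet this when calculating whether an excited carbon ring is aromatic: a method can pass its own diagnostics while another gives a different label, for reasons not established.

Your equivalent of their method is the database. A Tripos bin holds only what resembles its reference, and genes missing there probably appear switched off. You could gain or lose a feeding season, and I can't predict which.

Since database choice can determine the call, use two from the outset, such as EukProt and PhyloDB. Check their Tripos coverage, add missing local transcriptomes, and note any sources they share. Search each separately with identical settings; best hits above 90% identity are a workable, though unvalidated, start. Classify profiles with more than 800 expressed Pfams, if that is your model's rule, and plot each database's monthly majority. Finally, compare photosynthesis and carbon fixation with digestive pathways inside each bin. Claim a predicted shift only when it survives both the database change and the pathway check.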